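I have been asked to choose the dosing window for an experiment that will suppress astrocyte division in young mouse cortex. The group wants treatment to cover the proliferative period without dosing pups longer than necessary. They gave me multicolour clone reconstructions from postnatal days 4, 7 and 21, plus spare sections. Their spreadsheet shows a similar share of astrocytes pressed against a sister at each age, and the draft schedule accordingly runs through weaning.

My end date depends on whether those adjacent sisters were born recently, and their positions cannot tell me that. A pair remains countable until its members move apart. Since that movement fades along with division, I would expect about 20% of labelled astrocytes to be paired even when almost none are cycling. Following the spreadsheet could mean many days of dosing with little left to inhibit.

I need a direct readout first. I will stain the spare sections for Ki67 and divide positive labelled astrocytes by all labelled astrocytes in each mouse. I expect substantial cycling in the first week and almost none at day 21. I will also check whether clone size levels off after day 7.

There are no samples between days 7 and 21, so I will request short EdU pulses at days 10 and 14 to locate the decline. The idea that sisters stall comes from fixed tissue, but my decision need not rest on it. I will provisionally centre treatment on the first week and let Ki67 and EdU set the last dose.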